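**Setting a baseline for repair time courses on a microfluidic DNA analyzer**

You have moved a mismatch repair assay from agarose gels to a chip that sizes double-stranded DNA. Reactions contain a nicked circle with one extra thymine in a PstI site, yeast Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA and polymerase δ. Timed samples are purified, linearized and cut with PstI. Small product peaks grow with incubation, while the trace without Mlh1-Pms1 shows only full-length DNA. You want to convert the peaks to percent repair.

**Cause for concern:** Those peaks may include unrepaired DNA. PstI cuts the strand lacking the extra thymine, and the duplex usually separates if Mlh1-Pms1 has incised the other strand within about five nucleotides. A chip sizes these pieces exactly as it does true products. Leaving out Mlh1-Pms1 removes the incisions, so that trace is misleadingly clean.

**Remedy:**

1. Run a parallel time course lacking only polymerase. Keep Msh2-Msh6, all other proteins, nucleotides and metals unchanged.
2. Using peak masses, compute 100 × products / (products + full-length linear DNA).
3. Subtract the polymerase-free percentage at each time, and report both measurements.
4. Confirm once that endonuclease-dead Mlh1-Pms1 eliminates the polymerase-free peaks.

**Avoid:** Do not use a reaction without Msh2-Msh6 as the baseline. Polymerase δ can then restore more sites by strand displacement, making you subtract too much. To establish mispair dependence, substitute Msh2-Msh6(F337A), which binds mispairs poorly but still restrains displacement.

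**Limits:** The correction matters most for weak signals. It is approximate, because polymerase might have repaired some of the molecules counted as background.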